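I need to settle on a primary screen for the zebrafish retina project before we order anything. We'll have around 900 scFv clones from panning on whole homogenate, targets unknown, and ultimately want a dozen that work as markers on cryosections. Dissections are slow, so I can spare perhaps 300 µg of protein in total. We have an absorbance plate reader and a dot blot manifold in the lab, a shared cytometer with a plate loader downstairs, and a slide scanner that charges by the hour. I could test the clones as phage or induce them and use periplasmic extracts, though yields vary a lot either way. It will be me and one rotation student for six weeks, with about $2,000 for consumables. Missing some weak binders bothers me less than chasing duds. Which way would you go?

I would screen directly on cryosections, using periplasmic extracts in small pools. Binding to homogenate does not guarantee staining in fixed tissue, so it would hand you some of the duds you want to avoid. Sections also use none of your protein, and one adult eye gives dozens.

1. Spend week one on a pilot. Fix and cut tissue as you will for the final markers, and establish anti-tag detection, ideally with a known scFv carrying the same tag. Sequence 24 clones too, because if a few dominate, you can screen far fewer than 900.
2. In week two, induce 1 ml deep-well cultures overnight at 30°C and make about 150 µl of extract each. If there is an amber stop before gene III, a nonsuppressor strain improves soluble yield. Dot blot for the tag and drop poor expressers, which would make troublesome reagents anyway.
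3. In weeks three and four, stain with pools of four. If 600 clones remain, that is 150 sections, or about 20 slides with eight sections ringed by hydrophobic pen. Use 30 µl per section overnight at 4°C, then anti-tag, a far-red secondary and DAPI. Include an irrelevant scFv in every batch, since photoreceptors autofluoresce convincingly.
4. In week five, split the pools with distinct patterns and sequence the positives.
5. In week six, confirm unique clones with fresh extracts on different fish.

Triage on an ordinary fluorescence microscope with a camera if you can borrow one, and save the scanner for finalists. Antibodies, slides, plates and sequencing should then roughly fit your budget.

If sectioning proves too slow, prescreen by flow with phage on homogenate-coated beads, then stain the best 100. At about 200 ng per well, allow around 180 µg of protein for the whole set, plus controls. Add anti-pVIII at 1 µg/ml straight to the bead and phage mixture and wash only afterwards. This can keep high producers from looking like binders, probably because free phage absorb excess antibody. Check it on your beads by running an empty-phage dilution series with and without a wash before the antibody, plus a known binder if you have one. I would skip ELISA and antigen dot blots, since even 250 ng per clone takes 225 µg before any repeats.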